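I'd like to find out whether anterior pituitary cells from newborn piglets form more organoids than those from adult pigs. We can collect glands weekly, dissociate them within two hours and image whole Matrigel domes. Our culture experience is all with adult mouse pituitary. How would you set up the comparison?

Your donors differ in maturity, while your methods come from adults. Any single condition flatters the group whose needs it matches best. Enzymes that soften plant tissue show this: their preferred acidities vary, so a common buffer can make a capable one look feeble.

Your equivalent is the medium, which could conceal a piglet advantage. Factor-rich adult medium suppresses neonatal organoid formation in mice, though pigs need their own check.

Divide at least three independent preparations per age between complete medium and a reduced version, keeping only RSPO1, EGF, p38 inhibitor and cholera toxin in your usual base. Seed 10,000 cells per dome. If piglet counts rise while adult counts hold, base your comparison on the reduced medium. If not, omit factors singly to find what pig cells require.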